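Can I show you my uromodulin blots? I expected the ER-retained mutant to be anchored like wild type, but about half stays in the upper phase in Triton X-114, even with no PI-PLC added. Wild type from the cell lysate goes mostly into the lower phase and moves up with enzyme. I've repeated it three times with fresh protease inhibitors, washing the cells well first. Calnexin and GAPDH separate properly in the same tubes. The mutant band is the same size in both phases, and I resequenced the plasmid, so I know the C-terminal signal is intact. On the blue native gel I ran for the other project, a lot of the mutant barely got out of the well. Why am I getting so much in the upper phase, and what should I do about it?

My best bet is that the mutant is aggregated, as your blue native gel suggests. Misfolded uromodulin can form disulfide-linked complexes that may bury the anchor or outweigh it with hydrophilic protein, so an anchored molecule can stay in the upper phase. Your controls argue against poor separation, proteolysis or carryover of secreted protein.

The other real possibility is that some mutant never receives an anchor. An intact signal sequence does not guarantee processing, and the size difference is too small to see on such a large glycoprotein.

I would take these steps in order:

- Denature before the first separation to expose the anchor, with wild type alongside, since these conditions may need adjusting for uromodulin. Mix 120 µl of lysate in 2% Triton X-114 with 120 µl of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µl of 2% and 1 ml of 0.1% Triton X-114 in PBS, separate at 37°C and thoroughly remove the upper phase, saving it to blot.
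- The remaining 0.5 M guanidine can block PI-PLC, so add 550 µl of the 0.1% buffer to the roughly 50 µl detergent phase and chill until clear. Incubate with and without 8 U PI-PLC for 2.5 hours at room temperature, separate again, and precipitate for blotting. If wild type fails to shift, wash again and check the enzyme.
- If the mutant now enters the detergent phase and PI-PLC removes it, it was anchored all along. Judge by that loss, since delipidated protein can blot poorly.
- If it stays up, run both phases with and without reducing agent, adding 20 mM N-ethylmaleimide at lysis to prevent new disulfides. Also spin cold lysate at 100,000 g for 45 minutes to pellet large aggregates. For disulfide-linked material, include 20 mM DTT during denaturation, then alkylate with 50 mM iodoacetamide.
- If that fails while wild type behaves, test anchor addition directly by tritiated ethanolamine labelling and immunoprecipitation, normalised to recovered uromodulin. A construct truncated before the anchor signal makes a good negative control.

Bear in mind that ER anchors can still carry an inositol acyl chain, so detergent-phase mutant that resists PI-PLC may also be anchored. For now, avoid reporting the upper fraction as unanchored, and keep the clarification pellet for your blots, since it may hold much of the mutant.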